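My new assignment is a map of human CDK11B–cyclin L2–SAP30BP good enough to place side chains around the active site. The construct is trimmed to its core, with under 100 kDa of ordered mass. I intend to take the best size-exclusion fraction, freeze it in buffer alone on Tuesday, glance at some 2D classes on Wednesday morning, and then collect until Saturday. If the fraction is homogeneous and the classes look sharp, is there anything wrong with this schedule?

The detail that stands out is this particular truncated complex in buffer alone. It can show extreme preferred orientation on conventional grids, for reasons nobody has established. A homogeneous fraction and sharp classes could still leave me with a smeared map on Saturday, so the schedule needs changing.

On Tuesday I'll split the fraction at about 0.4 mg/mL and give half 200 µM of the published 21-residue "cryo-peptide". I'll freeze at least two grids from each half under identical settings. The peptide preparation is workable, but the evidence is brief and doesn't show how much the peptide itself does, so I need the plain grids too.

Wednesday becomes a screening day, with about 500 movies per grid in similar ice and live 3D refinement. I'll match particle numbers, then compare angular distributions and directional Fourier shell correlation. For the main run, I should allow upwards of ten thousand movies and extra classification to recover rare views.

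I'll take plain grids if they give enough coverage, and peptide grids if only they do. If neither does, I'll postpone and try a support film or detergent.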